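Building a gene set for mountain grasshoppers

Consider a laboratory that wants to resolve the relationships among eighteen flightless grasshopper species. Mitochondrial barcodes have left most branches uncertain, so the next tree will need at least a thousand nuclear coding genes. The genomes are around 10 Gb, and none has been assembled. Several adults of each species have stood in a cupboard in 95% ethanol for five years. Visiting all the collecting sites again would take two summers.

These specimens may still yield thousands of transcripts, because strong ethanol probably slows RNA decay and assembly needs only overlapping fragments. Shotgun DNA reads would be mostly noncoding. Keeping vouchers, blot a few animals dry, including the oldest, and grind each whole over liquid nitrogen. Extract with 900 µl of TRIzol and 8 µl of glycogen, scaled up for body size. Make amplified cDNA from the best extracts, then sequence and assemble it. Spiders stored this way can approach 90% recovery of conserved BUSCO genes. Grasshoppers are less certain, so check the pilot's recovery before continuing.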